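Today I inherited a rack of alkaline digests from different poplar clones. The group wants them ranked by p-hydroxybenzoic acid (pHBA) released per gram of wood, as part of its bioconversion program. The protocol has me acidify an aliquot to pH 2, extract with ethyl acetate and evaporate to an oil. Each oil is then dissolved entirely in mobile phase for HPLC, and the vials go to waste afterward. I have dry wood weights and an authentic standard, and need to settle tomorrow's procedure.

I should keep the pH 2 extraction and run the protocol as written. At that pH, pHBA is almost entirely uncharged and passes readily into ethyl acetate, which suits an assay.

I would think differently if these oils were going to be neutralized and fed to bacteria. Accompanying acids can then push the base requirement to around four ammonium ions per pHBA, making an inhibitory feed. For that purpose I would extract near pH 5.5, back-extract into water and check the cation-to-substrate ratio. My extracts end in HPLC vials and never meet a cell, so that inhibition cannot affect the ranking.

Tomorrow I will extract equal aliquots in replicate, alongside a blank and a spiked sample to check recovery. I will prepare a calibration curve and confirm that the pHBA peak is resolved from its neighbors. For each sample, I will multiply concentration by the reconstitution volume and any dilution factor, scale from the aliquot to the whole digest, and divide by dry wood mass. Then I can rank the clones, showing the spread among replicates.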